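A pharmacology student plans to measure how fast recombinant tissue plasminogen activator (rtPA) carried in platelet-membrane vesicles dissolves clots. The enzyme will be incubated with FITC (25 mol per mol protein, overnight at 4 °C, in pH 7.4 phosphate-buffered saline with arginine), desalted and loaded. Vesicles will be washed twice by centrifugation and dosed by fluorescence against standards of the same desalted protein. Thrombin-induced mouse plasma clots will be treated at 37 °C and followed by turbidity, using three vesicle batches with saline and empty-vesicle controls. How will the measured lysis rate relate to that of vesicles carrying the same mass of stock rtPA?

The straightforward expectation is that equal masses of labelled and stock rtPA, carried in the same vesicles, will dissolve clots at about the same rate.

That could fail if FITC damaged the enzyme. It attaches to amino groups, and heavy modification could interfere with fibrin binding or plasminogen activation. Dosing by fluorescence would count damaged molecules along with active ones, so the vesicles would look less potent than they should.

A 25-fold excess sounds heavy, but it describes the dye offered, and little of that will attach. At pH 7.4, only roughly one lysine side chain in a thousand is in its reactive, unprotonated form, and the cold slows coupling further. Arginine also has a free alpha-amino group that competes for FITC. At the concentrations usually used to keep rtPA soluble, it greatly outnumbers the protein's amines. A rough expectation is around one dye per protein or fewer, spread among many possible sites, which is unlikely to remove much activity.

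Light labelling does not bias the dose, because the standards are the same desalted protein and have the same fluorescence per unit mass. Desalting removes free dye and its arginine adduct, while the washes remove unloaded enzyme.

The simple expectation therefore holds. Turbidity should fall at approximately the rate given by vesicles carrying the same mass of stock rtPA, within batch variation, and clearly faster than with saline or empty vesicles.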